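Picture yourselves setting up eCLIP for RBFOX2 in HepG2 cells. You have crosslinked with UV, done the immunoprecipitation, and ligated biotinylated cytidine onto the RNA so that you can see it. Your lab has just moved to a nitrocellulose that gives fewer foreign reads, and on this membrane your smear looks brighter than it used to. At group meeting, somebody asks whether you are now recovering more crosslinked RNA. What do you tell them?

Tell them you need another lane. We like to say that free RNA passes through nitrocellulose, but some stays, and how much depends on the product. Think of about a tenth of your signal, now and then a fifth or more, although few products have been characterized. Fewer foreign reads tells you that the membrane brings less RNA with it. It may still catch more of yours.

So take equal numbers of cells with and without UV, process them alike, and put both samples on both membranes. Keep the exposure identical and unsaturated. Box the area you would cut out, subtract nearby background, and divide plus-UV by minus-UV. One over that ratio is roughly your background share. A ratio under about five deserves a look, and a minus-UV lane that fades on the old product points to the new membrane.

Should you then throw out the box? Make libraries on both first. If enrichment over size-matched input agrees across membranes as well as your replicates do, which it generally will, carry on.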